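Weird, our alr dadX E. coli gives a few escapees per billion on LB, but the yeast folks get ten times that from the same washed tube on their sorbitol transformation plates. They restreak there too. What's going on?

Most likely their plates rescue a class of mutants that dies on LB. Sorbitol at around 1 M supports cells with weak walls, so a suppressor making too little D-alanine for LB can still form a colony. Regrowth on restreaking fits that, and argues against carryover.

The other good candidate is their base medium. If it's synthetic dropout with little or no methionine, it derepresses MetC, which has some alanine racemase activity. If it's YPD with sorbitol, traces of D-alanine could be feeding mutants that scavenge well.

Streak a dozen of their colonies, your parent and an LB escapee on LB, LB plus 1 M sorbitol, and their medium with and without sorbitol, with LB plus 50 µg/mL D-alanine as the positive control. Match the temperature and incubation time, since yeast plates usually get several days at 30°C and may simply reveal slow escapees. Growth that follows sorbitol means osmotic rescue. If it follows their base, try adding methionine, and sequence metJ and the metC promoter. Check a few by microscopy and deletion PCR too, to exclude yeast or other strays.

If the colonies all grow on LB, replate one washed suspension on both media, with viable counts, to see whether the gap holds. Report escape frequency by medium, and use the higher figure for containment claims.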